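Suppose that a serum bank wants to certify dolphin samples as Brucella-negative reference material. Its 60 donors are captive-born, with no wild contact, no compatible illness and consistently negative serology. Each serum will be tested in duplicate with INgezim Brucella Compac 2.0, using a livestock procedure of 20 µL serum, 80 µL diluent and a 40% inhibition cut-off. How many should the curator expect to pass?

Hidden infection is the obvious fear, but the donors' histories make it very unlikely. The prediction turns instead on applying one species' decision threshold to another in a test where less signal means more antibody. Such a threshold leaves room for the background inhibition of the original samples. If new samples inhibit more for unrelated reasons, some cross the line while containing no target at all.

The new samples here are dolphin sera at 1:5, a concentration at which they probably block the kit's antibody nonspecifically or through cross-reaction. The curator risks discarding sound material and doubting a clean colony. Duplicates offer no protection, since both wells contain the same serum.

The size of the error cannot be deduced and has to be known for the kit. About a quarter of brucellosis-free dolphins test positive at 1:5, so only some 45 samples should be expected to pass. At 1:10, around four would still fail. At 1:20, all or nearly all should pass, while culture-positive animals remain detectable, which is no longer assured at 1:40. The curator should therefore use 5 µL serum with 95 µL diluent, retain the 40% cut-off, and state on each certificate that 1:20 is a provisional setting based on limited evidence.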